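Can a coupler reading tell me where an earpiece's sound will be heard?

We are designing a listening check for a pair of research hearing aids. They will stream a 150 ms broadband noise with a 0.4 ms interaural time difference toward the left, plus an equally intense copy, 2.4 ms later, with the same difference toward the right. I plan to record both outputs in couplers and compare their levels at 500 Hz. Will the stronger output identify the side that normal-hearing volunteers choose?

Best answer: It could give you the wrong side. With delay D and interaural time difference (ITD) magnitude T, the lead-side gain at frequency f is 2|cos(πf(D+T))| and the other is 2|cos(πf(D−T))|. At exactly 500 Hz, yours are about 0.6 on the left and 2 on the right. Plot the entire spectrum, however, and the advantage keeps changing ears.

With headphones, 0.2–11 kHz noises and ±0.25 ms ITDs, people mostly choose the lead at delays of about 0.5–8 ms, even against such a reading. They choose the lag at 0.25 ms, probably because the level differences then agree across frequency. Your ITD and devices differ, so you need to check that this carries over.

Run a pilot at T, 2T and 2–4 ms, which for you could be 0.4, 0.8 and 2.4 ms. As a first guess, predict the lag where levels favor it throughout and the lead where they alternate. Present both identical and independent noises, allow two-image reports, and ask which image is clearest. Subtracting the independent-noise responses estimates the overlap's contribution, assuming contributions add.

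You can also calculate which way the overlap should pull. Unweighted ITDs miss the bias in the established case, so emphasize envelope rises:

1. Record the combined sound from each device and split it with 64 gammatone filters between 0.2 and 1.5 kHz.
2. Obtain Hilbert envelopes and phases. Instantaneous ITD is the interaural phase difference over 2πf.
3. Turn each envelope's derivative into a z score, using that band and ear's mean and standard deviation during the overlap.
4. Weight every sample by the product of the two ears' values of 1/(1+exp(−z)).
5. Build ITD histograms for the overlap, averaging over bands and 100 noise tokens. Their shift and skew indicate direction, though not angle.

Take left as your working prediction, and run the pilot before fixing the expected answer.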